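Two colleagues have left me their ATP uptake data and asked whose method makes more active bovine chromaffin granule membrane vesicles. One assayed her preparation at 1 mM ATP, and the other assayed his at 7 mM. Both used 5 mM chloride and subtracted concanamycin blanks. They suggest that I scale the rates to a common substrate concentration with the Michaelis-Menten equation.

Simple scaling would probably undersell his preparation. Higher ATP moves the chloride peak upward, leaving his assay underactivated while hers is near its best.

I will rerun both at 7 mM ATP across 0 to 100 mM chloride and compare blank-corrected maxima. My first guess of 10 to 20 mM needs that check. I cannot just add plenty, because excess chloride shuts down uptake while largely sparing the potential. Both mixes will use acetate salts and creatine kinase regeneration, since sulfate, phosphate or phosphoenolpyruvate would depress the rates.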